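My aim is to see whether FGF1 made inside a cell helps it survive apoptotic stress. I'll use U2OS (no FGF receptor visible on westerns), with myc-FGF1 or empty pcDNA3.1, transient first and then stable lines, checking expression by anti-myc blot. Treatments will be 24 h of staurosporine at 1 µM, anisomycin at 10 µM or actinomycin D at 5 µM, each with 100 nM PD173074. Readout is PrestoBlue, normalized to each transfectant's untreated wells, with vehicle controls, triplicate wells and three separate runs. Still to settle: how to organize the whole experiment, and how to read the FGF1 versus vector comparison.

FGF1 has no signal peptide, but dying cells can release it, so surface signalling could in principle pass for intracellular protection. That would need enough receptor to drive survival, together with a failure of the inhibitor. Here receptor is undetectable by western, and 100 nM PD173074 is roughly five or more times its IC50 for FGFR1 and routinely holds through a 24 h incubation. Any released FGF1 is also diluted into the medium, where it is unstable without added heparin. Surface signalling is not a credible explanation, and the design can stand.

Start with the transient transfections, splitting each into assay wells and a blot sample. Seed at equal density and begin treatment about 24 to 48 h after transfection. Add PD173074 about 30 minutes before the drugs, including in untreated and vehicle wells, and match DMSO throughout. Put both transfectants on each plate with medium-only blanks, and read PrestoBlue within its linear range. Repeat with stable pools or several independent clones per construct.

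Subtract blanks, divide by each transfectant's untreated mean, and average the triplicates to give one value per run. Compare FGF1 with vector for each drug, paired by run (n = 3).

Consistently higher retained viability with FGF1 indicates protection by intracellular FGF1, independent of receptor kinase activity. Expect a smaller difference in the transients, where untransfected cells dilute it. Agreement across all three drugs and both formats would support general protection against apoptotic stress.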